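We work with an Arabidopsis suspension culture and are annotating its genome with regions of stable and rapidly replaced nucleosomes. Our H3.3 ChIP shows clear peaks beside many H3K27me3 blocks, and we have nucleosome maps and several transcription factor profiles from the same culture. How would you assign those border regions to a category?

Most people would label every H3.3 peak "rapid," but borders can mislead. In fly cells, H3.3 agrees with new-histone labeling at GAF sites yet peaks where labeling drops at dCTCF boundaries. That evidence covers one cell line, and plants lack CTCF, so test your own borders. Metabolically label new histones in your culture, group aligned borders by bound protein, and compare labeling at the peaks with their flanks, accounting for nucleosome occupancy. Assign each group from that comparison. Meanwhile, annotate them as "H3.3-enriched, turnover unknown."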